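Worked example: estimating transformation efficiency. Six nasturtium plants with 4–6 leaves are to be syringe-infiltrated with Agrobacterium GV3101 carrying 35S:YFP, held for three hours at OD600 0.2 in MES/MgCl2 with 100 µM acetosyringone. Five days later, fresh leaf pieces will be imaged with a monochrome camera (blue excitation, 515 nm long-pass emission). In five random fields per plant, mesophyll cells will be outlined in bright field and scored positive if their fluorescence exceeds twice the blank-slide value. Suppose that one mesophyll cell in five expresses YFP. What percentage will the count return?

The count will return close to 100%, although only 20% of the cells express YFP.

Mesophyll cells are packed with chloroplasts, and chlorophyll excited by blue light fluoresces strongly in the red, at around 680 nm and beyond. A 515 nm long-pass filter transmits this along with the YFP emission near 527 nm, and a monochrome camera cannot tell the two apart. The blank slide contains no chlorophyll, so twice its value is a very low threshold that virtually every mesophyll cell will exceed, transformed or not. An uninfiltrated leaf would score about the same, and averaging over thirty fields only repeats the error.

To recover the true fraction, use a band-pass emission filter of roughly 520–550 nm to exclude chlorophyll fluorescence. Then set the threshold from leaves infiltrated with Agrobacterium lacking YFP and imaged at the same settings, which also allows for fluorescence caused by wounding. With those changes, the count should approach one cell in five.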